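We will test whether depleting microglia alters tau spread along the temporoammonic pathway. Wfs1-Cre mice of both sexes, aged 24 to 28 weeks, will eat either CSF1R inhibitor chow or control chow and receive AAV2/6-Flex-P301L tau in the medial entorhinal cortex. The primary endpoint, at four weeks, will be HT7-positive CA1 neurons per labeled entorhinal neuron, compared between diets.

CA1 counts arise from tau carried along entorhinal axons, plus some direct viral expression in Cre-positive pyramidal cells. Which axons carry it depends on depth as well as the driver. DV −3.3 mm favors CA1 and largely spares the dentate gyrus, while −3.7 supplies the dentate and lowers CA1 labeling. Deep injections could thus imitate protection by depletion.

Both arms will therefore be injected at DV −3.3 (AP −4.85, ML +3.45), with 700 nl at about 3.3 × 10^11 genome copies/ml. Beforehand, several mice will test the two depths with a reporter, followed at four weeks by HT7, Wfs1 and reelin immunostaining.

Human MAPT in situ hybridization will quantify direct expression, which it cannot remove. Given clear injection-site signal, a fraction near one in twenty tau-positive CA1 cells will support interpreting the endpoint mainly as transfer.

If dentate tau originates from Wfs1-positive cells, we will check placement and correct any ventral error. Wfs1-negative sources will halt surgery pending driver and vector checks. Enrollment will open when the pilot demonstrates CA1 tau, minimal dentate involvement and a small mRNA-positive fraction.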